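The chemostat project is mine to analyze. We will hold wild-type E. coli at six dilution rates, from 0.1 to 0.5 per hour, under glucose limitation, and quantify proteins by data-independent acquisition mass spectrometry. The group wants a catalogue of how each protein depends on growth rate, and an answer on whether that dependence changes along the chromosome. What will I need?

I could fit our six points per protein and stop, but even excellent chemostats give me just one dataset. Across E. coli datasets, roughly a third to a half of genes lack a consistent slope sign, counting those near zero. The chromosome trend also comes and goes. Nobody has settled whether measurement error or real environmental differences are responsible, so I can't assume our instrument protects us. Above all, I need independent data beside ours.

First, I'll gather wild-type, steady-state proteomics or ribosome profiling sets, each covering at least a twofold range of growth rates, with as many conditions as I can find. Everything goes onto one reference genome, as copy fractions.

Within each set, I'll keep genes detected in at least half the conditions, add a pseudocount of 10⁻⁸, and regress ln(fraction) on growth rate, saving the slope k and standard error SE. Refitting with zeros as missing will show whether nondetections drive the slopes.

Then comes the comparison that matters most: sign agreement, the spread of slopes, and each set's own rank and linear trends from origin to terminus.

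For genes in most sets, I'll calculate a consensus, Σ(k/SE²)/Σ(1/SE²), checking that no small set takes over through accidentally tiny errors.

Next I'll draw 100 random subsets of the pooled conditions at each of several sizes, dropping any dataset left with fewer than three. Each time, I'll rebuild the consensus and refit the position association with z-scored slopes. If it is still strengthening at full size, it hasn't settled. I expect only a weak decline toward the terminus.

The catalogue will therefore have a column for every dataset, with the consensus labeled as their weighted average. Anything that appears only in our chemostats goes in as unconfirmed, even for glucose limitation.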